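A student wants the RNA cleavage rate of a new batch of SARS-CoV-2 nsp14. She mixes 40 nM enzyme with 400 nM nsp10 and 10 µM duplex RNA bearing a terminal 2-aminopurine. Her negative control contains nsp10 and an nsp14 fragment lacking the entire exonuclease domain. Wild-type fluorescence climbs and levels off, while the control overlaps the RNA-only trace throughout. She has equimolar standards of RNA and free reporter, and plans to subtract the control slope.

**Question 1. When can subtracting an nsp14 control remove real nsp14 activity?**

This can happen when the control keeps its exonuclease domain and carries only substitutions, as D90A/E92A does. That mutant may cleave slowly with nsp10, although results are mixed across labs. Anyone using it should check with a long read, testing the separately purified subunits alone and combined before calling it dead or blaming a rise on RNase.

**Question 2. Does that concern affect her control?**

It does not. Her fragment has no exonuclease domain, so there is no weakened active site that could keep working. Its agreement with the RNA-only trace also shows that those wells contain no detectable contaminating activity. She can subtract it as planned without further investigation.

**Question 3. How does she obtain the rate?**

She fits the early linear part of the wild-type trace and subtracts the control slope. Dividing by F_free − F_RNA, the difference between her standards, gives the fraction converted per minute. Multiplying by 10 µM and dividing by 0.04 µM gives reporters released per enzyme per minute.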